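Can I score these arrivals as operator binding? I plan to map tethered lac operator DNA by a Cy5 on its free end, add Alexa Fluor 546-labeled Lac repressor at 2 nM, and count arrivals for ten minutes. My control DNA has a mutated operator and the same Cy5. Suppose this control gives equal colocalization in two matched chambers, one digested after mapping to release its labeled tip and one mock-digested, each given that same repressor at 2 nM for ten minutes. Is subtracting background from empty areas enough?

Yes, in that case you can use the ordinary analysis.

The time to worry is when the dye that marks the DNA also attracts the labeled protein. This appears to occur with Atto633 on DNA and human TFIID labeled with Atto565-Tris-NTA, on polystyrene-coated glass. Such arrivals land exactly on the mapped spots, so background from empty areas cannot correct for them. With that pair, the default is to cut the dye off between mapping and adding protein. Whether the effect extends to labels like yours isn't established, which is why a different pair calls for a comparison of cut and uncut control DNA.

Your two chambers are that comparison. They use the same dye, labeled protein, concentration and observation time as your real experiment. If the labeled end were contributing appreciably, the chamber that kept it would show more colocalization. Equal signals mean that it adds no detectable binding under your conditions.

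Leave the Cy5 on, count arrivals at the mapped positions, subtract the empty-area background, and compare the operator with its mutant.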